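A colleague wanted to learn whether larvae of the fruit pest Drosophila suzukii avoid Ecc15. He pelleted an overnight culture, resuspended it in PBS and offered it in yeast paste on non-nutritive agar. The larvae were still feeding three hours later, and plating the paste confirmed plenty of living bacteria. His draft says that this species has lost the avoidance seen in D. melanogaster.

The claim is premature, since D. melanogaster also stays on such plates. Colonies demonstrate survival, but stationary-phase Ecc15 seems to need nutrients from the underlying agar to become aversive, even when surrounded by yeast. He should give patches 30 minutes on LB agar at room temperature, then follow larvae in darkness for at least 2.5 hours, alongside clean yeast on LB and his original setup. D. melanogaster belongs in the same run. If it leaves while D. suzukii stays, he can report a species difference under those conditions.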